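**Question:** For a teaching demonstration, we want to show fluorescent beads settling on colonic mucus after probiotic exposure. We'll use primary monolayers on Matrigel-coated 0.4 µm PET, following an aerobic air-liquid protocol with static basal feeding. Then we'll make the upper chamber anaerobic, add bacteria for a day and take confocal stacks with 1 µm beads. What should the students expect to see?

**Best answer:** You're carrying a method into tougher conditions than it was designed for. Components that hardly matter during easy operation can become decisive then. In isolated mouse colon, blocking the peptide substance P leaves nerve responses to brief inflation unchanged but reduces those to prolonged, strong inflation, probably because more peptide is released.

For you, the underestimated component is the membrane. It serves well aerobically, but with anoxia and bacteria most cells can die or lift off. Students may see beads lying on bare plastic and decide that probiotics destroy mucus.

Grow the sheets on 8 µm PET with an anchored collagen I film instead; larger pores by themselves won't give confluence. Following plasma, aminosilane and glutaraldehyde treatment, gel 200 µL of neutralised 1 mg/mL collagen per 12 mm circle. Dry it at 40 °C for five hours minimum, rinse and add 1% Matrigel. Rehearse the full exposure before class, looking for continuous cells beneath partly penetrable mucus.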